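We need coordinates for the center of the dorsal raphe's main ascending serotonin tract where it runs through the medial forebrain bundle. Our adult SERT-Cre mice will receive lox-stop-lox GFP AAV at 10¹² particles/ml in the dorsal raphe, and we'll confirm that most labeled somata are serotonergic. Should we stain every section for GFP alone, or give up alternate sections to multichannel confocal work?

You're relying on a stop cassette to silence bystander cells, and such barriers are imperfect. Escaping expression labels some non-serotonergic axons, which can suggest a false target when a conclusion hangs on a handful of fibers.

Yours hangs on the bulk of a dense, well-established tract. With this vector type and titer, about nine in ten or more of the labeled axons in that bundle are serotonergic, and a small minority running among them won't put the tract somewhere else.

Take the first option. Develop consecutive sections for GFP with nickel-DAB, follow the mass of smooth, straight fibers, and record its center at each level.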